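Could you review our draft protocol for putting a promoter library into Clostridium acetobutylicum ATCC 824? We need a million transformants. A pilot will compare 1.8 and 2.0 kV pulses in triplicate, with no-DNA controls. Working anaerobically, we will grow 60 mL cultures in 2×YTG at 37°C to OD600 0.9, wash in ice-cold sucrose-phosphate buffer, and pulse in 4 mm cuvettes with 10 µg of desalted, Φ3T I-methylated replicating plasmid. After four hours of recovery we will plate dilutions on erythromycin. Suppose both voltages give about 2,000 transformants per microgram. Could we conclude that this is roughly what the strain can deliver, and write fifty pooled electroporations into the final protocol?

We can check the arithmetic first. At 2,000 transformants per microgram and 10 µg per pulse, fifty pulses give exactly a million, with no margin. They also consume half a milligram of methylated plasmid and, at one culture per pulse, three litres of anaerobic culture. That is enough work to make it worth asking whether the yield is really a ceiling.

Several obvious limits are already handled. Φ3T I methylation protects against Cac824I restriction, desalting reduces arcing, the plasmid replicates, and no-DNA controls reveal background resistance. Triplicates will tell us whether the yield is reproducible.

But what have we varied? Our two settings are 4.5 and 5 kV/cm, only about 11% apart. Equal yields could mean a broad voltage optimum, or that something shared by both arms is limiting. Every sample has the same harvest density, buffer, DNA dose and recovery. Growth stage is a strong suspect, since the wall and physiology of this organism change as the culture acidifies and approaches solvent production, and OD600 0.9 samples only one state. Ten micrograms may also be saturating, which would depress the yield per microgram. From memory, efficiencies of ten thousand to a hundred thousand per microgram are attainable in this strain, though our argument does not depend on that figure.

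We also need independent transformants for a library. Four hours of recovery may allow some division, so a million colonies could represent fewer than a million uptake events.

We therefore could not call 2,000 per microgram the strain's limit, and fixing fifty pulses now risks a laborious protocol that still undersamples the library. We should widen the pilot at one voltage, comparing harvests at roughly OD600 0.3, 0.6 and 0.9, concentrated to equal cell density, with 1 and 10 µg of DNA. We then set the number of electroporations from the best yield per cuvette, allowing a margin for siblings. A tenfold gain is plausible, though not assured, and would cut fifty pulses to between five and ten.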